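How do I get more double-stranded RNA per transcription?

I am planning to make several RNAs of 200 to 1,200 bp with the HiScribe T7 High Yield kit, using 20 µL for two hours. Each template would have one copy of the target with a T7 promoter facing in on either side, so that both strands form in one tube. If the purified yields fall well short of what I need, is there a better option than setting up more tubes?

Best answer: Yes, turn the promoters outward and give each its own copy of the target. At your lengths and with that one-tube reaction, this makes roughly three to seven times more duplex. More tubes would only repeat the lower yield.

The order along the insert is: terminators, target, leftward T7 promoter, 225 bp spacer, rightward T7 promoter, target, terminators. Each terminator block is T7, rrnB T1, T7, set to stop transcription coming from the middle. Keep the two targets in the same orientation so that you get complementary strands.

Make sure your clone retains both, and open it in the backbone. Use 250 fmol per reaction at 37°C, digest with 2 U of TURBO DNase for 20 minutes at 37°C, trim single-stranded ends with RNase T1, and purify. Inspect it on a native gel, and take A260 × 46.52 × dilution factor × mL as your micrograms.

Don't count on the same benefit with another kit without a side-by-side pilot. For your setup, build the outward version of every target that you need more of.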